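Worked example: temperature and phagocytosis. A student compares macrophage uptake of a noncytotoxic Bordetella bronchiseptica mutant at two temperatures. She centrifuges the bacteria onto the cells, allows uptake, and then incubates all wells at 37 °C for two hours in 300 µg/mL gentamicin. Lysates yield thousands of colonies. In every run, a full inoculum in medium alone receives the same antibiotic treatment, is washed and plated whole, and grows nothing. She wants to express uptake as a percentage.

The blank plates from the whole inoculum show that her treatment already eliminates exposed bacteria. Doses near 1 mg/mL become relevant when a brief exposure, typically 30 minutes for cytotoxic strains, leaves survivors that rival the small intracellular population. Her two-hour incubation leaves none detectable, so she should keep her present dose. Centrifugation can also stay, because the mutant lacks the toxicity that forced contact aggravates. She calculates 100 × colony-forming units recovered / colony-forming units added for each well and compares the temperatures across independent runs.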